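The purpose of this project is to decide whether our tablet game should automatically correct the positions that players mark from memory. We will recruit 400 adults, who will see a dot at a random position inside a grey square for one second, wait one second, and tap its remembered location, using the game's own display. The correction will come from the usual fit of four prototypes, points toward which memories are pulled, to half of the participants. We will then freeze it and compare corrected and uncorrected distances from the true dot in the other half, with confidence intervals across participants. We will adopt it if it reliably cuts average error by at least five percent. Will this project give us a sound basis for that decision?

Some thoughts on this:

Four prototypes may be only a rough description of how people remember positions in a square, since edges and corners can shape errors too. That would matter if we were trying to establish how memory works. Here we only need to know whether this particular correction brings taps closer to the truth, and we measure that directly. If the model is too crude to help, it will fail the test, and we will rightly leave it out of the game.

Undoing a pull toward prototypes can also magnify noise. If memory shrinks distances from a prototype to eighty percent, reversing that multiplies the random scatter by 1.25, so removing bias could increase total error. But our outcome is distance from the true dot, which includes both bias and scatter, so any such cost is counted. Overfitting cannot flatter the result either, because the correction is frozen before it meets the other 200 people, just as it would be before meeting new players.

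Precision looks adequate as well. Each tap is scored with and without correction, so much of the difference between careful and careless participants cancels. Even if individual improvements had a standard deviation of fifteen percent of average error, the standard error across 200 people would be about one percentage point, giving an interval of roughly two points either way. That separates a worthwhile gain from none, and calculating intervals across participants avoids treating one person's repeated taps as independent. As for carrying the result into play, we are using the game's own display, so its frame, scale and touch behavior are already part of the measurement.

Yes, I am confident this gives us a sound basis for the decision. The correction may or may not reach five percent, but the project tests the benefit we care about, in people who played no part in the fitting, against a threshold chosen beforehand. We should run it as planned and adopt the correction if it passes.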